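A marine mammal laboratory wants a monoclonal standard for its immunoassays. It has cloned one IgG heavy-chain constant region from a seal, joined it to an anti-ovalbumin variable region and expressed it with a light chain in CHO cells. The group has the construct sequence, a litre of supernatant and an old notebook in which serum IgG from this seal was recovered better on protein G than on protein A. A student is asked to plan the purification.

**1. What should decide the choice of resin?**

The construct's own Fc should decide it. The notebook describes serum, which may mix subclasses with different preferences, so it cannot rule out protein A for this clone. Recombinant black flying fox IgG1, for example, purifies on both resins although flying fox serum IgG prefers protein G.

Identify the cloned subclass and look for binding information specific to it. If there is none, align its Fc with human IgG1 and compare the residues that contact proteins A and G at the CH2–CH3 junction. A largely conserved footprint justifies trying that resin, even with a few substitutions. This is only a prediction for the seal, so test a small portion first.

**2. If the protein A footprint is conserved, how should the test be run?**

Load clarified supernatant below the column's capacity and keep the flow-through. Borrowing conditions that suit bat IgG1, wash with 25 mM Tris, 25 mM NaCl, pH 7.4, and elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Neutralise promptly and exchange into PBS.

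Compare the heavy chain in the load, flow-through and eluate. Cells can secrete excess free light chain, which passes through even when capture is good. Change to protein G if substantial intact antibody remains unbound. It is not automatically the safer starting point, because it typically needs harsher elution, at about pH 2.7.

**3. How can the student tell that the product is usable?**

A reducing gel should show bands near 50 and 25 kDa, and the size-exclusion peak should match that of human IgG1. The student should then confirm ovalbumin binding with a secondary antibody already shown to recognise this construct. A weak ELISA signal alone does not demonstrate damage during purification, since the secondary may simply recognise seal IgG poorly.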